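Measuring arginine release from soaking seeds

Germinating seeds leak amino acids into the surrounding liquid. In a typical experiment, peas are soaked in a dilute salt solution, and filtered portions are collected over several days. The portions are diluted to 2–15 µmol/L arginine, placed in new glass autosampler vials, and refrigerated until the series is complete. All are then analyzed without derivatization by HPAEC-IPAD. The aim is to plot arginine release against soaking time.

The vials must be checked before this curve can be trusted. Glass is commonly suspected of adsorbing analytes, but the net error here is upward. Arginine leaves the column almost unretained, together with a substance that probably comes from the unwashed glass surface. This adds on the order of 0.6 µmol/L of apparent arginine in a fresh vial and 2.5 µmol/L after a refrigerated week. The earliest samples wait longest and gain most, which distorts the curve. Fresh standards lack this growth, and neither matching retention times nor close replicates will reveal it.

The substance is unidentified and these sizes are poorly established across suppliers, so proceed as follows.

1. Choose polypropylene vials for all samples, standards, and blanks. A small, steady negative signal may appear at arginine's position.
2. Where glass is required, soak it in detergent for 12 hours, rinse thoroughly with pure water, and dry at 80 °C. Washing clears fresh blanks but has not been shown to protect stored ones.
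3. Inject pure water from each vial type, both immediately and after the longest planned storage. Convert the peak to apparent arginine, b.
4. Estimate the percentage bias as 100 × b/C, where C is the true concentration in the vial. For less than 5% bias, C must exceed 20b. If b were 2 µmol/L, C would have to exceed 40 µmol/L, well above these dilutions.
5. Work within a verified range, such as 1.5–30 µmol/L with a quadratic fit. Repeat standards regularly, because the electrode loses response within days.
6. Analyze seed-free soaking solution alone and with three levels of added arginine, aiming for 90–110% recovery.
7. Investigate any background peak by an independent separation instead of subtracting a constant. Reversed-phase chromatography with charged aerosol detection is suitable above about 10 µmol/L.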